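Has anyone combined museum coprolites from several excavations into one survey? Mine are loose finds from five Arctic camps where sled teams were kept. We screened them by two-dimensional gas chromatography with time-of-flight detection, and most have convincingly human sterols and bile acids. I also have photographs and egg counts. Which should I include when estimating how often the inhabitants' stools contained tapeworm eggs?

**Best answer:** The natural first move is to keep everything with human lipids and double-check only the bony, dog-like pieces. That could leave sled dogs in your estimate, because convincingly human chemistry can accompany abundant dog DNA. Sharper chromatography won't resolve that, and how often it happens is unknown.

Request about 0.25 g of interior material from every candidate, including the ordinary ones, and obtain roughly 2–4 million shotgun reads apiece. Discard duplicates and anything under 24 bases, then classify by lowest common ancestor using a broad database covering dogs, people and food animals.

Report dog and human counts alongside dog/(dog + human). There's no established cutoff, so run blanks, known-source coprolites and any archived sediment too. Look for short fragments and terminal C-to-T changes, especially as museum handling adds human DNA. Consider dog meat as a source as well.

Include specimens where authenticated DNA and lipids both indicate a person. List dog-dominated ones separately as conflicting and possibly canine, and failures as unconfirmed. Their eggs still show that the parasite was present at the camp.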